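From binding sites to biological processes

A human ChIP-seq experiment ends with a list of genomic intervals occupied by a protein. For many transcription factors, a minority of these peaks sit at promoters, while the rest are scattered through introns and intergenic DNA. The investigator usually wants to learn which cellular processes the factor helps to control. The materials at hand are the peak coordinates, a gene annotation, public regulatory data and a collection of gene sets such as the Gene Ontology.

Use enhancer-gene links where they exist, and assign every other peak to the nearest gene. Proximity alone overlooks targets beyond intervening genes. Links alone discard real signal, because the catalogs are very incomplete. A link map can be expected to outperform proximity only once the nearest-gene fallback fills its gaps.

First, allocate peaks within 5 kb of a transcription start site to the nearest gene. Leave them out only if the question specifically concerns distal regulation.

Second, define enhancers by pooling DNase hypersensitive sites and CAGE enhancers across cell types and subtracting the promoter windows. Preserve their original boundaries, as extension to 1 kb is far likelier to worsen the result than improve it.

Third, connect enhancers to genes through the union of direct ChIA-PET contacts, CAGE expression correlations and DNase signal correlations, permitting multiple targets. Merely sharing a CTCF loop adds little. Pooled public data generally suffice, so new loop experiments are seldom warranted.

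Fourth, and most importantly, allocate all remaining distal peaks to the nearest start site. The map should now span the entire genome.

Fifth, test gene sets with a procedure that accounts for each gene's assigned sequence length, such as Poly-Enrich.

To evaluate a map, take the factor's own GO biological process terms containing 15–2,000 genes as positives. Draw equally many size-matched negatives, avoiding close relatives of the positives. Call enrichment at FDR < 0.05, count true positives, false positives and false negatives, and average F1 = 2TP/(2TP + FP + FN) over ten draws. Compare maps, including plain nearest-gene assignment, by paired Wilcoxon tests on identical peak sets, since scores climb with peak count. Confirm the choice on held-out factors.

Expect a clear gain for distal peaks and a modest one once promoters are included. GO annotations only approximate true regulation, and this score rewards coverage. When particular links must be correct, use stricter, cell-matched evidence.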